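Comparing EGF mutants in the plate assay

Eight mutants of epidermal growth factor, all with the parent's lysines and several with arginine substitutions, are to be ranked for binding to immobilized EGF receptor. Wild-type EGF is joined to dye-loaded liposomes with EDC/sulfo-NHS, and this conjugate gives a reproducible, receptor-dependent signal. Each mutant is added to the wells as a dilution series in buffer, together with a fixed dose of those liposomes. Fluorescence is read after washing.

Keep the EDC/sulfo-NHS conjugate and run the competition as planned. Direct coupling becomes misleading when each variant is itself attached to liposomes, since substitutions may change loading or orientation even with identical lysines. Such comparisons call for one defined attachment site. Here the mutants stay in solution, and the only coupled protein is a validated wild type common to every well. Retagging would remove no bias.

1. Reserve one purified batch of conjugate for the whole comparison, so that every mutant competes against the same surface.
2. Measure the concentration of each mutant and check for aggregation, because concentration errors shift apparent potency directly.
3. Coat and block all wells alike. Choose a liposome dose that gives a clear signal below saturation, so that competition is easy to detect.
4. Prepare replicate dilution series spanning several orders of magnitude. Include free wild-type EGF on every plate to provide a reference.
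5. Mix each dilution with the liposomes before adding it to the wells, so that neither gets a head start.
6. Include wells without competitor to define full signal, and wells with blocker alone to define background.
7. Incubate, wash, lyse and read with the same timing throughout, because retention depends on handling.
8. Calculate the fraction bound as (sample − background) / (full signal − background). Fit a four-parameter logistic curve to obtain each IC50. If inhibition never reaches half, report that the IC50 exceeds the highest concentration tested.
9. Divide each mutant's IC50 by the wild-type value from the same plate, which limits the effect of plate variation. A ratio above one indicates weaker competition.

A mutant that reproducibly competes poorly can be read as binding less well under these conditions, since it never underwent coupling. Report relative potencies rather than dissociation constants, because the liposomes bind multivalently and IC50 depends on the assay setup.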